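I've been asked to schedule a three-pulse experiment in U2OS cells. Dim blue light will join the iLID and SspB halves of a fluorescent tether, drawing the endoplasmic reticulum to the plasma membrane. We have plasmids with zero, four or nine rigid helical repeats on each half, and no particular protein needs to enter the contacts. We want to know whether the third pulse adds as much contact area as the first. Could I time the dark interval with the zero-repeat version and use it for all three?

A borrowed interval could make leftover contacts look like a changed response to the third pulse. In U2OS cells, longer rigid spacers give contacts that form sooner, grow bigger and come apart more slowly, with more area left when recording stops. Even without a spacer, the half-time after dim light is several minutes. So I need a pilot.

First I'll record each cell's membrane fluorescence before any stimulation, as my measure of expression. Then I'll put the zero- and nine-repeat tethers through one identical on-off cycle, following recovery at wavelengths that don't activate iLID for at least five half-times of the slower one.

Next I need the contact area fraction, A. I'll segment the plasma membrane channel with a top-hat filter, an Otsu threshold and morphological cleanup.

I'll fit each recovery to A(t) = P + (A_peak − P)exp(−kt), leaving the plateau P free. The half-time is ln2/k, and the residual fraction is (P − A₀)/(A_peak − A₀), with A₀ the baseline. I want that fraction because a taller peak can leave a taller plateau all by itself.

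The comparison that matters most comes last. I'll compare constructs over all cells, then over cells that started equally bright. If they still differ, each gets its own calibrated rest. If matching erases the difference, I'll control expression. If neither comparison shows one, a single interval will do.

Since nothing has to fit inside these contacts, the main experiment can use zero repeats. I'd only need nine to admit a protein such as Kv2.1 or activated STIM1.

My benchmate asks, "Are you sure dropping the spacer will get you a clean reset?"

No. It gives the fastest and fullest recovery of the three in these cells, but some area can still remain. I'll use zero repeats and give each new pulse only after seeing the area back at baseline.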